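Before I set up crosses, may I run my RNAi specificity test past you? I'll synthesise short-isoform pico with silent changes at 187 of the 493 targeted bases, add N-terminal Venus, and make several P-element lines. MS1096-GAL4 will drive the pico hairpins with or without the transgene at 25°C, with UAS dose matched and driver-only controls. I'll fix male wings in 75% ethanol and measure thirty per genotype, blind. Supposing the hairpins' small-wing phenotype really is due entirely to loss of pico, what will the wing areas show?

Let's follow the replacement Pico from transgene to wing. We first need transcription: matched UAS dose accounts for competition for GAL4, and several insertions cover position effects. The message must then escape the hairpins. With 187 of 493 bases changed, reasonably evenly, we have about eight mismatches per 21-base small RNA, which is ample.

Next we make the protein, where Venus could interfere with folding or localisation. To prevent rescue, though, it would have to remove most of the activity of a GAL4-driven protein. Pico's RA and PH domains are internal, and a terminal tag leaves these and its proline-rich binding motifs intact, so that is unlikely.

What gets left behind is the long isoform, which the hairpins may also remove. The short form shares the core signalling machinery, however, and nothing here points to a growth function unique to the long form.

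We should therefore see small wings with the hairpins alone, and areas restored to or near driver-only size with the transgene. Weak insertions may rescue partly, while strong ones may overshoot because extra Pico promotes growth. We bring the X-linked MS1096 in through the mothers so the scored males carry it.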